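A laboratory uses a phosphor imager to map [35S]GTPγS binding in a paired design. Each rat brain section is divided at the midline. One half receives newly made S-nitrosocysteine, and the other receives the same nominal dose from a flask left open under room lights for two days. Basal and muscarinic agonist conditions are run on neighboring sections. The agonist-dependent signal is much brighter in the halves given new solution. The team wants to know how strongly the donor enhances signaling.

**Does the paired difference measure enhancement?**

It does not do so by itself. Pairing controls for anatomy, but both halves received potentially active solutions. Aged S-nitrosocysteine can nearly eliminate stimulated binding, so the contrast may largely reflect suppression in the dimmer half. Neither the imager nor proof that the donor has decayed can separate these explanations.

**How should the team find out?**

They should pair each solution with untreated tissue and include pH-matched vehicle. For each treatment, they calculate 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). They should cover several receptors, including adenosine A1, which fresh donor largely spares. Suppression everywhere disqualifies the old flask as a control. This check matters because the inhibition is known only qualitatively, for one aging condition, and its chemical cause is unidentified.

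**What would support a specific effect?**

The fresh-donor change should vanish with 1 mM dithiothreitol during labeling and recur with fresh S-nitrosoglutathione. If nitroprusside and 8-bromo-cGMP fail to mimic it, S-nitrosylation is supported, although S-thiolation remains possible.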